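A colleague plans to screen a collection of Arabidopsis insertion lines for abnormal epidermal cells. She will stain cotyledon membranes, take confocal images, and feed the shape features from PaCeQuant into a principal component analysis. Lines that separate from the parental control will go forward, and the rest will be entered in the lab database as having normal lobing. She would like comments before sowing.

The screen will catch pronounced losses of lobing, but the "normal" entries need more support. PaCeQuant's cells often come out smaller and less lobed than those outlined semi-manually, and a line with increased lobing by hand can sit within the control cluster.

For lines that fail to separate, she should mask the labels and outline every in-focus cell on or touching each field's diagonal, in controls too. She should then run separate tests of area, circularity (4π × area / perimeter²) and solidity (area / convex hull area), counting plants as replicates.

Where the methods conflict, she should trace all complete cells in a few images per line, match them to the automated outlines, and give both sets the same circularity test and PCA. If cells are absent, divided or misdrawn, she can first try using the hand sample for those three measures. If outlines match and only the circularity test separates the lines, she should trust the individual tests over the plot.

Each overlapping line should stay marked "unresolved" until its hand-measured confidence intervals either show a change or exclude one that matters.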